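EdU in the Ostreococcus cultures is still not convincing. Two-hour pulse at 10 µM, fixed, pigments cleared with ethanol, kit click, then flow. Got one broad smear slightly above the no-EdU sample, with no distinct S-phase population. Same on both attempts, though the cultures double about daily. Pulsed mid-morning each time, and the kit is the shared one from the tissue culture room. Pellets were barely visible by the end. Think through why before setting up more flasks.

I'm probably pulsing at the wrong time. Under a light/dark cycle, Ostreococcus replicates late in the day, so mid-morning cells are mostly in G1. Before starting more flasks, I'll sample an existing one every two hours through dusk for SYBR DNA histograms, then pulse as S phase rises.

Cell loss comes next, since that smear could be mostly debris. I'll count after each step, start with about 10⁸ cells, spin at 8,000 g with 0.01% Pluronic, and gate on DNA.

The shared kit's reductant could also be oxidized, so I'll use fresh ascorbate and click EdU-labeled mammalian cells alongside.

If those stain but S-phase algae don't, poor incorporation is likely. I'll try 10, 50 and 100 µM once, then fall back on DNA content alone.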